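An hour at 39 °C sets zebrafish larvae swimming and leaves detached muscle fibres in those given a wasting steroid. Without that challenge, treated muscle can look normal, probably because idle larvae scarcely pull on it. In general, fragility shows when something loads the fragile part.

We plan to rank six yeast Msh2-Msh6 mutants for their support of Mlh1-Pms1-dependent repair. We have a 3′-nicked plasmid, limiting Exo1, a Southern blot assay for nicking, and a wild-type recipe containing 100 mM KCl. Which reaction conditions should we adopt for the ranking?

Borrowing one easy condition would leave any weak links unloaded, and so unseen.

| Larvae | Repair reaction |
|---|---|
| Weakened fibre | Impaired activation |
| Rest | 100 mM KCl |
| Warm swim | Higher salt |
| Untreated sibling stays intact | Wild type stays active |

Defective mutants could therefore tie with wild type. The choice of salt comes from experience with one mutant, and the mechanism is unproven: a defect exposed at 140 mM KCl can disappear entirely at 100 mM, although repair remains endonuclease-dependent.

Rank all six at both concentrations, with wild type alongside. Add up the salt that each protein stock brings, and give the nicking and repair assays equal totals. If wild type loses activity at 140 mM, step down until it recovers. Flag every mutant whose relative activity is lower in the saltier reaction.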